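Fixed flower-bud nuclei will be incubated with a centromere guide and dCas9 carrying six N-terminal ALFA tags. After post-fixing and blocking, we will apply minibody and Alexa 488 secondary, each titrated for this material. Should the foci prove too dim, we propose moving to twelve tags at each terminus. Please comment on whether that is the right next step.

Antibody dilution is what most readers would query, but you will have titrated it. My concern is the leap from a modest number of binding sites to a very large one. Added sites pay only while the protein bearing them still works, so a leap can pass over the useful range.

Going from six tags to twenty-four does that. Twelve per terminus label more weakly than six per terminus, with more background, possibly because dCas9 suffers. You could wrongly conclude that more tags cannot help.

With these antibodies, signal scales almost proportionally from three to twelve tags overall, and six per end give about twice the signal of three per end. Revise the fallback as follows.

1. Keep your six N-terminal tags and add six at the C terminus, expecting roughly double the brightness.
2. Don't substitute short linkers for copies, as they add nothing measurable.
3. Compare old and new proteins at equal concentration, inspecting absolute brightness and nuclear background.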